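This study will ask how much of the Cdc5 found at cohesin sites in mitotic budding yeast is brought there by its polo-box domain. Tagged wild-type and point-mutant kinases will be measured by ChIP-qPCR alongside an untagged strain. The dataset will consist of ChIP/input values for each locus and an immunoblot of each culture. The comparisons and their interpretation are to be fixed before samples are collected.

**Primary comparison.** Dependence on docking will be judged from the peptide-binding cleft allele W517F/V518A/L530A. The phosphate pincer allele H641A/K643M will be classed as a partial loss of function. Although it binds phosphopeptides poorly in vitro, it is expected to keep roughly 50–70% of the cellular signal and would understate the dependence.

**Eligible samples.** Because the cleft allele cannot sustain growth, strains will carry repressible wild-type CDC5. Repression will start about 30 minutes before G1 release and continue into G2/M arrest. Mutant and wild-type protein levels must match.

**Outcome.** At each of several arm cohesin sites, we will calculate the retained fraction as (mutant − untagged)/(wild type − untagged). Centromeres will be excluded because they carry little Cdc5 relative to cohesin.

**Interpretation.** A cleft-mutant fraction near zero will support polo-box dependence, whatever the pincer mutant retains. Since misfolding could also remove signal, a claim of phosphorylation dependence will require loss of recruitment with Scc1 alanine substitutions that preserve its chromosome binding. The expected sizes rest on limited evidence and will be checked in independent cultures.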